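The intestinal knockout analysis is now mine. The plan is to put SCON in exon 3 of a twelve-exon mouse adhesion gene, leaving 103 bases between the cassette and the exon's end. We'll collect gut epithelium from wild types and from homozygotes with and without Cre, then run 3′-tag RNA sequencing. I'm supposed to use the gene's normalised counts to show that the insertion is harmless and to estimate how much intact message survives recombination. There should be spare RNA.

The reads will pile up at the transcript's tail, nine exons from the edit. They cannot tell me whether exon 3 is complete. SCON's donor can splice to the next native acceptor, which for us would cut out 103 coding bases and leave the tail unchanged. At a susceptible locus that is a minority product before Cre and just about the only product afterwards. My counts could look normal in the controls and exaggerate intact message in the knockouts.

Other groups' results don't all agree, so I can't assume either behaviour for this gene. The spare RNA will have to answer it.

First, I'll make cDNA with random primers from all three groups and run two qPCR assays. The essential one crosses from the final 103 bases of exon 3 into exon 4. The other crosses exons 11–12 and stands in for the sequencing counts.

Second, I'll subtract the reference gene's Ct from each target Ct, subtract the wild-type average of that difference, and put the resulting ΔΔCt into 100 × 2^(−ΔΔCt). If the 3–4 percentage falls below the 11–12 percentage, the tail is overstating intact RNA.

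Third, I'll amplify from exon 2 to exons 4 and 5 and sequence everything visible. Relative to wild type, a skipped product is 103 bases shorter, a retained cassette is 189 longer and a retained remnant is 55 longer. The remnant-bearing message also carries the 3–4 junction, so I need these products to interpret any signal after Cre.

Fourth, I'll translate the skipped sequence. Since 103 isn't divisible by three, the frame shifts, and with an early stop I'd expect a dead product. I'll ask for a blot to confirm protein loss.

Any skipping without Cre means both control groups stay in the phenotyping. I'll use the sequencing for the wider expression response and base my verdict on the allele on the junction measurements.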